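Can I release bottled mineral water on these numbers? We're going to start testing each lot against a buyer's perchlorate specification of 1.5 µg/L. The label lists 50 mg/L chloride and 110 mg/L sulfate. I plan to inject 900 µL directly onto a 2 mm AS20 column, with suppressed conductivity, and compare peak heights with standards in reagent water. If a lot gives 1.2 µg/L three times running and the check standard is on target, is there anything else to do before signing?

Yes, measure recovery in the mineral water itself. In untreated drinking water on that column, 700–1000 µL injections can lose 30–45% of the perchlorate area near 1 µg/L, and height can lose about half. The sample matrix is responsible, so neither a clean check standard nor repeat injections will expose it. The loss varies from lab to lab and its size in your water is unknown, so work through these steps.

1. Switch to peak area. At 900 µL, run triplicates of the water, the water with 1.5 µg/L added, and a 1.5 µg/L reagent-water standard.
2. Calculate recovery (%) as 100 × (spiked − unspiked area) / standard area. If it is 85–115%, keep the method uncorrected.
3. Otherwise, inject less, recalibrate and repeat the test. At 500 µL the quantification limit is about 1.5 µg/L, so you have little room to go smaller.
4. If recovery is still poor, try a barium/silver/hydrogen cartridge to remove matrix anions. Add calcium chloride if you don't know the sample's calcium. Rinse each new cartridge upside down with 15 mL of water, load it vertically at 2 mL/min or less, and throw away the first 6 mL. Put a blank, a standard and your spiked water through the same treatment, and calculate recovery again.
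5. Run treated samples on 2 mm AG20/AS20 columns with 35 mmol/L KOH at 0.25 mL/min, 30 °C and a 22 mA suppressor current. Use 750 µL injections, 30 minute runs and standards from 1.5 to 15 µg/L. If resolution is under 1.3, clean the original sample again on a new cartridge.

If nothing brings recovery into range, raise your reporting limit or move to heart-cutting or mass spectrometric detection. Don't reject a lot by dividing 1.2 by the recovery. Reanalyze it, and sign once it passes by a method whose calibration includes 1.5 µg/L and whose recovery there is 85–115%.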